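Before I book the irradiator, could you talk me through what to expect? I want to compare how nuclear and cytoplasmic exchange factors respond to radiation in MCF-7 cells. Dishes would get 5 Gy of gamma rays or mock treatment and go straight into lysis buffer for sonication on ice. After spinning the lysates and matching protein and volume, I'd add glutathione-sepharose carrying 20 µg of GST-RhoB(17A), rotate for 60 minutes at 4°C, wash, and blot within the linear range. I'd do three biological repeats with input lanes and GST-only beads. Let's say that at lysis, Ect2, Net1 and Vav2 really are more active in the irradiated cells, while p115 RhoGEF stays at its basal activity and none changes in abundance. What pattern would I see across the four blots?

I start with what the bait selects. RhoB(17A) binds nucleotide poorly and mimics the intermediate that active exchange factors grip tightly. With equal inputs and ample bait, recovery should track how much of each factor is available to engage RhoB.

Could Vav2 or p115 simply fail to recognise RhoB? That would hide activation, but it would require strong discrimination between RhoB and RhoA, whose exchange factor contact surfaces are nearly identical. Vav2 accepts several Rho-family substrates, and p115 acts on the RhoA subfamily, so I don't expect that failure. Modest affinity differences would affect band strength without erasing the irradiated-to-mock change for each protein.

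I also wonder whether nuclear Ect2 and Net1 could be lost in the spin. That would matter with gentle lysis that left nuclei intact, but your sonication should release them, and the cleared input lanes will show whether recovery is equal. Since you stipulate that the activity differences exist at lysis, immediate harvesting doesn't change my prediction.

So I expect stronger Ect2, Net1 and Vav2 bands in the irradiated pull-downs than in the mock ones, with a similar basal p115 band in both. Inputs should be unchanged for all four, and GST-only lanes should be essentially blank. The response would therefore include both nuclear factors and cytoplasmic Vav2. I'd compare each protein with its own mock lane, since intensities across different antibodies won't rank their activities.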